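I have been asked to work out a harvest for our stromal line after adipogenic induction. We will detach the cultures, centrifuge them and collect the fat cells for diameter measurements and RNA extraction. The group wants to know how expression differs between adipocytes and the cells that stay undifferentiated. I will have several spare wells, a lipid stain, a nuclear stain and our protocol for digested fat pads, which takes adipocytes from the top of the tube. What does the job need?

First I need to find out where these adipocytes go in a spin. Those from tissue float, but those raised in culture float in some preparations and pellet in others, and nobody knows why. OP9 cells induced for six days end up at the bottom, large adipocytes included. If ours do that, the fat pad protocol would have me calling adipocytes "undifferentiated".

I'll detach a spare well, mix it thoroughly, set an aliquot aside and spin the rest as usual. Then I'll look for nucleated, lipid-rich cells at the surface, in the supernatant and in the pellet. Comparing their counts and diameters with the unspun aliquot will show what I'm losing. Small cells can stain for lipid too, so I'll judge maturity from size and droplet appearance together.

Nothing gets discarded before I've looked. If the adipocytes float, I'll harvest and wash the layer. If they pellet, I'll keep the pellet and separate it by size in a calibrated micropillar array, which spares large cells better than conventional fluorescence sorting. If they split, I'll keep both fractions.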